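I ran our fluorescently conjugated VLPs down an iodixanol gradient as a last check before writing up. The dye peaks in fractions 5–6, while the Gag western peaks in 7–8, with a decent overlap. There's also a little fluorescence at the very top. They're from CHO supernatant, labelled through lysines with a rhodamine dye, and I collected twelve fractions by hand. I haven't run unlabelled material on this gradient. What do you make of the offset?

Assuming you numbered from the top, the dye peak is probably labelled CHO vesicles, which tend to be lighter than Gag VLPs. Even a minority of vesicles can take nearly all of a lysine-directed label, so the overlap could just be their tail, though that needs checking for CHO. The trace at the top is probably free dye or soluble protein.

Labelling could also have shifted a subset of VLPs. Run unlabelled VLPs, labelled VLPs and labelled mock supernatant in parallel, matching fractions by refractive index because hand collection varies. Mock fluorescence in 5 and 6 supports vesicles, whereas a shifted Gag peak implicates labelling.

Meanwhile, blot your existing fractions for CD81 with a hamster-reactive antibody, remembering that VLPs carry some too. Use 7 and 8 for further work, and report the result as partial co-migration. Before calling the VLPs labelled, fix, permeabilise and immunostain those fractions for Gag, then count the share of Gag-positive spots carrying rhodamine.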